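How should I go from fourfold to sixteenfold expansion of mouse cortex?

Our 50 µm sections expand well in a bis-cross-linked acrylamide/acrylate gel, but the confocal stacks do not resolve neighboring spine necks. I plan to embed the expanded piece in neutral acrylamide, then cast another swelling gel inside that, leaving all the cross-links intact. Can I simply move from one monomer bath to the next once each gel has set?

Before each new monomer bath, gently agitate the gel for 2.5 hours at 37 °C in pure water containing 0.2% ammonium persulfate and 0.2% TEMED, with no monomer. Do this after the first expansion and again after the neutral gel sets.

The reason is that a set gel is still reactive. Some bis molecules have joined by only one end, and their free vinyl groups can become part of the next polymer. Networks joined this way should rearrange less freely, giving smaller or patchier expansion. Rinsing cannot remove attached groups, but radicals can use them up.

Follow each treatment with two 30-minute water washes, the first at 37 °C and the second at room temperature, or leftover initiator may set your next solution early. Keep the neutral gel, since without it the ionic monomers will roughly halve your sample's width.

The size of the benefit is uncertain, and some uncleaved recipes work without this treatment. Compare treated and untreated neighboring sections for scale, distortion and unbroken spine necks, and confirm that your dyes survive.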